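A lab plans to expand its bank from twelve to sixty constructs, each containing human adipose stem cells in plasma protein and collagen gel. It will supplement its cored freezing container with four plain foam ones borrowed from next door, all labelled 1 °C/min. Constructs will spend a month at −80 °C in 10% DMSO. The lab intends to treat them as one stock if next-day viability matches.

**1. Would matching viability justify pooling?**

No. Equally rated containers can differ about threefold in cooling time. Constructs from faster ones can match initially, yet secrete less and lose more cells later. Whether speed causes this is unproven.

**2. What should be measured first?**

Log a medium-filled dummy vial in each loaded container, looking for about 30 minutes or somewhat longer between −10 and −40 °C.

**3. What if the borrowed ones are much faster?**

Divide one batch between both types. Compare dead fraction, growth and IL-8 with unfrozen constructs at 24 and 96 hours. Keep both types if both recover well, and switch if the slower does better.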